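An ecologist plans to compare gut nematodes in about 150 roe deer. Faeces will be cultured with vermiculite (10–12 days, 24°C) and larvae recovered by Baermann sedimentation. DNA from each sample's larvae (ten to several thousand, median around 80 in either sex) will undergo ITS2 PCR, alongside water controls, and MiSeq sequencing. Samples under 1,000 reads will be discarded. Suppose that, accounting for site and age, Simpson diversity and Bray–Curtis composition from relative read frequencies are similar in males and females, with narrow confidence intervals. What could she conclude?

She could conclude that males and females in these populations shed nematode communities of similar diversity and relative composition, with any sex difference confined to her narrow intervals.

Samples with only ten larvae will miss rare species and give noisy proportions. However, Simpson diversity and Bray–Curtis depend mainly on common species, which a typical sample of 80 larvae captures reasonably well. Larval yields are also similar between sexes, so the small downward bias in diversity is shared, and the narrow intervals already reflect the noise. Species differences in culture success and amplification likewise apply to both sexes. Her finding concerns the mix of larvae recovered, as relative reads do not measure worm burden.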